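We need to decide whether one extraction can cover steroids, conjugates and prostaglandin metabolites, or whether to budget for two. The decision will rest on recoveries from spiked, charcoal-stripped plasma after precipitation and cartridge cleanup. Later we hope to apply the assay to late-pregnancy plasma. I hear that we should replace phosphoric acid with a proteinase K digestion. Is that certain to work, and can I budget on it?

For your spiked, stripped plasma, yes, you can plan on it. Phosphoric acid reduces recovery there, and brief digestion increases it. Expect the full procedure to average about three quarters or more for each class, though individual compounds can fall below their class average.

Give 250 µL plasma its internal standards, followed by 5 µL proteinase K (20 mg/mL) and 5 µL calcium chloride (0.25 M). Shake at 37 °C and 2000 rpm for 15 minutes. Add 125 µL zinc sulfate (0.1 M) and 250 µL cold methanol, mix and centrifuge cold, then dilute the supernatant to about 25% methanol for HLB cleanup.

The workflow also runs on native plasma, but whether digestion improves recovery of endogenous hormones is unsettled, particularly with the abundant binding proteins of pregnancy. Process one native pregnancy pool in triplicate with and without enzyme, holding calcium and warming constant. A benefit will show as larger raw peak areas, which internal-standard ratios can conceal.

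Budget for one acid-free extraction with digestion, plus those six samples, and retain the enzyme for pregnancy plasma if the raw areas rise.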